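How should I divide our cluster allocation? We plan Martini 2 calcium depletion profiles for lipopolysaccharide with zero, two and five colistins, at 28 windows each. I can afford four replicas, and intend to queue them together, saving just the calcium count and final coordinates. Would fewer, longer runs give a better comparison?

Either schedule records the variable you force and almost nothing about how its environment moves. If that environment seizes up, the variable looks steady and repeats can agree, however long they run.

In this model, losing calcium can freeze the headgroup sugars, ions and water, and colistin makes smaller losses sufficient. You could spend everything on a precise result that colistin impedes displacement, possibly the opposite of the truth.

Run one replica per loading first, saving trajectories that include water, and inspect all windows before comparing profiles. Average calcium, core and headgroup-water maps over the final microsecond, and compute phosphate fluctuations alongside an unbiased, peptide-free run. Sharp spots and falling fluctuations signal freezing. Spend further replicas on whatever range stays mobile at all three loadings, and reserve time for an atomistic check with and without peptide.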